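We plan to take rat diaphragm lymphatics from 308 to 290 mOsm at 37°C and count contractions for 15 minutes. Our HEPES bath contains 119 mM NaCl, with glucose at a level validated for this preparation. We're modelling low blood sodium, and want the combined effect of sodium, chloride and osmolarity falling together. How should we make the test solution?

Changing osmolarity means changing an abundant solute, whose own actions can masquerade as osmotic ones. Sorbitol, for instance, slows these vessels even at constant osmolarity, which is why purely osmotic tests use mannitol, for about 20 minutes at most, with non-suppressive glucose.

That confusion requires the solute's effects to lie outside the question. Yours explicitly includes the ions, so simply removing salt is right, and no sugar alcohol is needed.

Lower NaCl by about 10 mM, leave everything else alone, and confirm 290 mOsm by osmometer. Count every minute alongside unchanged controls. Contractions may nearly cease by the end, and you can report that as the response to low-salt, hypo-osmotic fluid.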